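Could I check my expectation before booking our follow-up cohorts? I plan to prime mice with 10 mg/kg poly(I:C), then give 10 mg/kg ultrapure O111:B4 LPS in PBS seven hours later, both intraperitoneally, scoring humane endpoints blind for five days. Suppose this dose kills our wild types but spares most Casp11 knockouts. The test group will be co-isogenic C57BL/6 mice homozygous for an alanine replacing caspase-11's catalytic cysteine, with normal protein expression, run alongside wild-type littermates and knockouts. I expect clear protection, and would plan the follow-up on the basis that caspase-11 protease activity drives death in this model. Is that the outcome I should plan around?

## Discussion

Your LPS dose comes to about 200 to 250 µg per mouse, which is substantial, so I first wonder whether TLR4-driven cytokines could kill regardless of caspase-11. Survival of most knockouts under the identical regimen would show that this route is usually insufficient. Seven hours is also ample for poly(I:C) to induce caspase-11 through interferon, and ultrapure LPS leaves little room for contaminating agonists.

What remains is whether an inactive protein could do something lethal that an absent one cannot. The mutant should still bind cytosolic LPS and oligomerize through its CARD. However, releasing the pore-forming fragment of gasdermin D requires proteolysis, and alanine removes the nucleophile altogether. Activity should fall by many orders of magnitude, far more than priming could offset by raising expression, and homozygotes have no normal subunits to supply it.

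Could the inactive scaffold recruit another protease? Inactive caspase-1 can engage caspase-8 through ASC, so the idea deserves a moment. But caspase-11 activates NLRP3 and caspase-1 mainly through gasdermin pores and potassium efflux, which puts that amplification downstream of the cleavage you have removed. I see no good reason to expect a bypass strong enough to restore lethality, and five days of observation should distinguish real protection from a short delay in a model that usually kills within a day or so.

The co-isogenic background and littermates make passenger mutations an unlikely explanation, while normal protein expression separates loss of catalysis from loss of protein. Concurrent knockouts provide the right benchmark, and blind scoring protects the endpoint calls.

Yes, I would plan around clear protection, with high confidence. Expect the catalytic mutants to resemble the knockouts, including an occasional animal reaching its endpoint, and book the follow-up on the working basis that caspase-11 protease activity drives death in this model.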